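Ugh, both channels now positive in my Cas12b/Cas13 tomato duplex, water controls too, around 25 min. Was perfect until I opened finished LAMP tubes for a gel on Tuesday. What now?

It's almost certainly LAMP product carried over from Tuesday's gel. Both targets appearing in water after an amplification-like delay fits that, whereas RNase would usually raise only the RNA channel, and early.

1. Stop opening finished tubes, bag them for disposal, and don't autoclave them in the lab. Treat positives since Tuesday as unconfirmed.
2. Discard opened water, primers, mixes, guides, reporters and tips from the affected area. Keep sealed stocks, and quarantine expensive enzymes until you can test them.
3. Wipe benches, racks, pipette exteriors, handles and the centrifuge with fresh 10% household bleach, leave it for 10 minutes, then rinse with water. Ethanol won't destroy DNA. Use an instrument-safe DNA remover on the reader, and keep the gel pipette out of setup for good.
4. Set up in a room that has never seen product, with a clean coat, clean pipettes, filter tips and fresh aliquots. Always work from there towards the reader, without going back that day.
5. Run eight water controls with fresh reagents sealed in the clean room, eight from the same mix pipetted at your old bench, and a positive added last. If only the bench set comes up, clean there again. If both do, suspect a stock or something you carried in, and swap components starting with water and primers. If neither does, the old reagents were the likely source, and you can test the quarantined enzymes individually.

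Resume once two or three runs have completely clean blanks, and re-extract any tomato samples whose DNA was opened at that bench. Don't just shorten the cutoff to beat 25 minutes, as you'd lose weak true positives.

For the future, dUTP with thermolabile UDG helps, once you've checked that both channels tolerate it, but it won't remove Tuesday's product if that was made without dUTP. If contamination persists after a couple of weeks, move your primers and guides to regions outside the old amplicons.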